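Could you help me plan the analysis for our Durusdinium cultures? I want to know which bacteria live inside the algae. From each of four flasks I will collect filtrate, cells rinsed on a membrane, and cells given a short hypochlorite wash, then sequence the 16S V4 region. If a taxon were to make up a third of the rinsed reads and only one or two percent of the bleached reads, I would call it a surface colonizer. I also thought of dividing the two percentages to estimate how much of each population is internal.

Keep all three fractions, but reserve some rinsed, unbleached cells from every flask for microscopy. The pattern you describe is also produced by a real endosymbiont. A chlamydial partner of Cladocopium is abundant in rinsed samples and shrinks to no more than a few percent after bleaching, possibly because most of its population sits outside the host. It nevertheless lives within the cells as well as on their walls. Bacteria that live only on the surface also decline, so your Durusdinium taxon could be of either kind.

Here is how I would proceed.

1. Fix the reserved cells on the day you harvest for DNA, so that images and reads describe the same cultures.
2. List every taxon's percentage in rinsed and bleached cells. Compare rinsed cells with filtrate to assess its association with the algae.
3. Drop the division. Bleaching changes the whole pool from which reads are drawn, so the percentages have different totals behind them and their ratio does not measure the internal proportion.
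4. Retain abundant taxa that decline as possible endosymbionts. Describe them as closely associated, meaning internal or tightly attached, and state that their location is unresolved.
5. Run fluorescence in situ hybridization on the fixed cells with a probe specific to each candidate. Process a parallel sample with an antisense probe to check for nonspecific signal.
6. Take confocal stacks through a few dozen positive cells. Count internal and wall-bound signals in orthogonal views, since a bacterium lying on top of a cell can look internal in a flat projection.
7. Call a taxon at least partly intracellular if it gives clear internal signal, regardless of its bleached percentage. If all signal lies on the wall, call it surface-attached in the cells you viewed. Transmission electron microscopy can confirm an internal location.

For your hypothetical taxon at a third of the rinsed reads, keep it on the candidate list and order its probe first.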